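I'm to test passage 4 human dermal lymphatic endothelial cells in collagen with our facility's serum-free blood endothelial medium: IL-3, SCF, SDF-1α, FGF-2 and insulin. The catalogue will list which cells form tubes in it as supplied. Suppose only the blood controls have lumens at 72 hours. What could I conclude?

Ageing cells would be the usual worry, but passage 4 is early. More interesting is that a recipe tuned for one subject is judging another, which can make the newcomer look incapable. Similarly, an ATP level that keeps membrane-stripped zebrafish sperm beating without calcium can stop them with it, for unknown reasons, leaving calcium alone blamed.

Here I do expect cords that seem to disintegrate, although these cells make open networks within 48–72 hours given forskolin, IBMX, SB239063 and tubacin from the first feed.

But that misleads only if I'm judging the cells' ability. The catalogue concerns the medium as supplied, so a poor match is itself the answer. I'll run it unchanged and, if I get cords, record that it doesn't support these lymphatic tubes.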